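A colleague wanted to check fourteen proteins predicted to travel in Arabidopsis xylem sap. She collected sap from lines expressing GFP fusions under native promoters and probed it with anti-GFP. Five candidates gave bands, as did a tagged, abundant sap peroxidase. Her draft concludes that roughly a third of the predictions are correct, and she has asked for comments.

Most people would start as she did, with one strong control and a count of bands. However, the peroxidase shows only that an easy target is visible. Real sap proteins may be retained because of the tag, lose it outside the cell, or sink into background. Such blots can miss half or more, although the figure for sap needs measuring.

Before drawing her conclusion, she should blot at least five established sap proteins, comparably tagged and spanning the candidates' abundance, size and processing. Collection and scoring must be identical, with untagged plants for background and intracellular GFP plants for leakage from cut cells.

The fraction of all these known proteins detected is her sensitivity, s, which she should report with a Wilson interval. She should then compare her five bands with 14 × s. If s is near 0.4, even fourteen correct predictions would give only five or six. If well-matched controls nearly all appear, her doubts about the list gain support.

Meanwhile, the nine blanks should read "not detected, inconclusive," however strongly their genes are transcribed.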